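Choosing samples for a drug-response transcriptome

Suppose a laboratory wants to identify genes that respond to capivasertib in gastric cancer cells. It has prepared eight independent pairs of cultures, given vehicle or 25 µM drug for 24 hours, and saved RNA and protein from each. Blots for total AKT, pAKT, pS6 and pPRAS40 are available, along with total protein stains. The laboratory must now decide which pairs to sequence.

A gene list inherits any bias in sample selection. The familiar demand that a kinase's total level remain steady is unsafe here, because extended exposure to an ATP-competitive AKT inhibitor can decrease AKT abundance. Choosing the steadiest pairs may enrich for poor inhibition and obscure responsive genes.

Select on pathway output instead. Establish even loading from the stain, then compute (band/stain in the treated culture) ÷ (band/stain in its control) for each target. Sequence pairs in which pS6 has declined and pPRAS40 agrees. A decline in total AKT is permitted, though a pair can qualify without one.

Obtain the thresholds from roughly three independent pilot treatments under identical conditions, with viability confirmed. The thresholds should separate drug-treated samples from control-to-control variation and be settled before any expression data are seen. The pilots also define the expected behavior of pAKT, which commonly climbs under these drugs but drops in some settings.

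Successful verification shows that the pathway was inhibited. At this concentration, some expression changes may still arise through other targets.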